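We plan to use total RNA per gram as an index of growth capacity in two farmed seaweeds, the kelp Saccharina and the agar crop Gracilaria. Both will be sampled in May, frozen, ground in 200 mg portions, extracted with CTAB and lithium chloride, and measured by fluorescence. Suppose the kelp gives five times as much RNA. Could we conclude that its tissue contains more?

Best answer: Your comparison assumes that one procedure recovers the same fraction from chemically unlike tissues. But yield is content multiplied by recovery. A lengthy purification can be the best option for a tissue full of interfering substances, yet a wasteful one for a cleaner tissue, where quickly halting degradation probably matters more.

CTAB suits your kelp, probably because it copes with phenolics and alginate. In Gracilaria it leaves most of the obtainable RNA unrecovered. The comparison is therefore likely to favour the kelp, and a fivefold gap could arise largely in the tubes. You could not conclude that the red has less RNA, let alone less capacity for growth.

Being rich in polysaccharide doesn't put both crops in the same extraction class. For agar-producing reds, quick guanidine lysis and a silica column recover roughly four or more times as much as CTAB, generally with better integrity. The exact factor is too poorly established to use as a correction. Instead, split one powder from each species and run both chemistries in triplicate, using a standard guanidine-based plant kit for the columns. Treat with DNase, measure with an RNA-selective dye, and report the results as extractable RNA. Expect to keep CTAB for the kelp and move Gracilaria to columns, and see whether any gap remains when each has its better method.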